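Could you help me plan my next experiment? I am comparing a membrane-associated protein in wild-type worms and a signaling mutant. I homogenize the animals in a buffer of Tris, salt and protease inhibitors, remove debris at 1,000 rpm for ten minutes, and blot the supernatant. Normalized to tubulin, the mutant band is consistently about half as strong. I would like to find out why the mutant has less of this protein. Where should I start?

Your buffer has no detergent, so the debris may contain membranes carrying your protein. Even 1,000 rpm can sediment enough extra protein in one genotype to mimic a twofold loss, and tubulin cannot correct that.

First, boil whole worms in SDS sample buffer and blot them uncleared. Then repeat your preparation, resuspend each pellet to its supernatant's volume, and load equal volumes of both. Calculate the pelleted share, pellet/(pellet + supernatant), for each genotype. A larger share with an undiminished total means redistribution. Pursue synthesis or degradation only if the total falls.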